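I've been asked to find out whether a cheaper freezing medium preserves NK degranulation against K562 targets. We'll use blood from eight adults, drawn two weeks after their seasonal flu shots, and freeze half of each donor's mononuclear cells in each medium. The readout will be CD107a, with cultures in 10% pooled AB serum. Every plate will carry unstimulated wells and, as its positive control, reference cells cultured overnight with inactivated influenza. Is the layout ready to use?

Influenza, pooled serum and recently vaccinated donors make me think about what those wells are for. Adult NK cells degranulate to influenza in pooled serum even before a shot, supported by the serum's IgG, and vaccination adds little while the serum stays fixed. That matters when someone uses CD107a to decide whether a vaccine had an effect. For that question I would read IFN-γ for the cells and use paired plasma for the antibodies, piloting both because labs' results differ.

Here, though, influenza is only the positive control. It has to show that the plate's staining can detect degranulation, and a response supported by IgG does that perfectly well. My real comparison is between two halves of one blood draw, challenged with K562. Both halves share a vaccination history, and I am inferring nothing about the shot.

The layout can stay as it is. I'll thaw each donor's two vials together, subtract unstimulated CD107a from the K562 values, and compare the freezing media within donors.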